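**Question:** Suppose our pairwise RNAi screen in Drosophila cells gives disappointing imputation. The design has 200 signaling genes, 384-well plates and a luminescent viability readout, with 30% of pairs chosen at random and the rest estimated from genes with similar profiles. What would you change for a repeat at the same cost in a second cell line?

**Best answer:** You're comparing things that were each probed with a different random subset. Such subsets intersect surprisingly little, since the sampling fractions multiply, and similarity rankings built on small intersections are probably noisy.

Any two of your genes would have about 18 knockdown partners in common. You could end up replacing good RNAi reagents when the trouble is neighbor selection.

Yeast maps that are at least half empty can be imputed better from a random reference panel tested against every gene. The record across labs is uneven, and carrying this over to fly cells is conjecture. Mask a dense RNAi map to 30% repeatedly under both layouts, using your own algorithm.

If that supports switching, pair 30 randomly selected genes with every other gene, including each other. This uses 5,535 pairs and gives about 30 common partners. Put the remaining 435 into random nonpanel pairs, reserved entirely for testing predictions.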